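A dish of mouse tumor cells can stay dark after receiving a therapeutic adenovirus with a fluorescent reporter. The virus has entered, but stalls after its early genes, so scoring fluorescence undercounts entry.

In BioID, an enzyme deposits biotin on surrounding proteins. Some remain faint even when fused to the enzyme, possibly because few attachment sites are exposed, so true neighbors get rejected. Each method detects its target only if something else also succeeds.

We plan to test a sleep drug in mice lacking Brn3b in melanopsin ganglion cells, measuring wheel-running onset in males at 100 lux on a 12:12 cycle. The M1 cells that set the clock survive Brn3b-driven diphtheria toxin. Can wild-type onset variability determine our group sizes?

| Case | Sought | Also required |
|---|---|---|
| Adenovirus | Entry | Later expression |
| BioID | Proximity | Accepting biotin |
| Ablation | Brn3b expression | Probably a lethal toxin level |

Reading survival as absence would make the knockout's clock input seem normal. We would underestimate variability and use too few mice.

**Point to learn:** These M1 cells survive with enough Brn3b to depend on it. Deletion shrinks even this lowest-expressing subtype, and although the mice still entrain, their onsets come earlier and scatter more. Run untreated knockouts for three weeks under the planned lighting, estimate onset variability from the last eight days, and calculate group sizes from that. Compare the drug with vehicle within the same genotype.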